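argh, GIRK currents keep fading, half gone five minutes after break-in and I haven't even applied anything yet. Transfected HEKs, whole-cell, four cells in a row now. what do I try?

Try fresh internal with 4 mM MgATP and 0.3 mM GTP, pH checked and kept on ice. The likeliest cause is washout, since GIRK needs ATP to maintain PIP2 and GTP for G protein activity.

If it still fades, check these:

- Rising series resistance can mimic rundown, so watch a test pulse. If it climbs over 20%, try gentle suction or larger tips.
- Calcium promotes PIP2 breakdown, so include 5 to 10 mM EGTA.
- Sodium supports GIRK2 and GIRK4 activity, so try 10 to 20 mM inside if yours has little.

If access is steady and the current still goes, switch to perforated patch with about 200 µg/mL amphotericin B. Finish each recording with 1 mM barium to separate the remaining GIRK from leak.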